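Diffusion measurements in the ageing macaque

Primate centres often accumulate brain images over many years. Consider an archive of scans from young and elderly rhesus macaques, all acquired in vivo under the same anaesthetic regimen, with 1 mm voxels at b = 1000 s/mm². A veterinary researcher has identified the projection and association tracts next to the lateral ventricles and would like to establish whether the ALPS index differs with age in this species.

Customarily, one samples the most convincingly blue and green tissue on a colour fractional anisotropy (FA) image, but that image displays only each voxel's leading orientation. Monkeys, like humans, have callosal and other left–right axons threading through this area. A modest admixture leaves colour and FA looking ordinary while enlarging the Dxx terms on top of the ALPS fraction. If the admixture changes with age, so does the error.

Prepare a guide image instead. Rank each voxel's eigenvalues from largest to smallest, compute λ2/λ3, and delete the colour wherever the result is above about 1.8. This is an empirical human value, so try it on a few animals, checking that established crossing zones disappear while orderly tracts persist, and settle it before comparing ages. Using coded scans, fit a small region into the intact, lesion-free part of both bands in both hemispheres, scaled to the macaque's narrower tracts.

Publish these indices alongside independently placed conventional ones. Expect them to be lower, partly because the selection ratio resembles the index. Sparse or oblique crossings will remain, and claims about fluid clearance require separate evidence.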